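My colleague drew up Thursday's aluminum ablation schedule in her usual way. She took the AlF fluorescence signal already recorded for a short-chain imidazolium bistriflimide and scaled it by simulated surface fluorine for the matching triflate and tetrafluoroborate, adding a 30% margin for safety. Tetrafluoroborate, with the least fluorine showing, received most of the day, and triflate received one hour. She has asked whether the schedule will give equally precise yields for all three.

The allocation is backwards. Anion identity can shift AlF yield more than tenfold, which neither exposure nor a 30% margin captures. Tetrafluoroborate should roughly match bistriflimide, while triflate will be faint.

She should reschedule using empirical signal ratios, r, of 0.9–1.3 and 0.07–0.10 respectively. Reference time scales as 1/r under signal shot noise and 1/r² under background noise, so triflate could need about 14 or 200 times as long.

These ratios have narrow support. She should first check each against the reference at the same high fluence.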